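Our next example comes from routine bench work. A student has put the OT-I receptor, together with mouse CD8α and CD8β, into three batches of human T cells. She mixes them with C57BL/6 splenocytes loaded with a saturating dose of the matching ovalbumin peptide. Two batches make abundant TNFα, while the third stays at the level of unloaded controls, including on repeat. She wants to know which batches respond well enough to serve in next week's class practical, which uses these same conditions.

Can she trust that negative? Think about when TNFα misleads us with splenocyte targets. It happens when we ask whether a tumor-reactive receptor also sees something that normal cells present naturally. There the antigen is probably scarce, and a T cell may degranulate while making hardly any cytokine. For that question you need CD107a staining, and absent TNFα cannot clear the receptor.

Now look at what is on her splenocytes. She saturated them with a strong agonist for this very receptor. Antigen is plentiful, and the responding batches show that the loading and staining worked. A useful batch should make TNFα readily under these conditions.

So she reads the assay in the ordinary way. She gates on live human T cells, subtracts each batch's unloaded control, and keeps the two that respond. She sets the third aside and checks its viability and its expression of receptor and coreceptor. A more sensitive marker would not change her choice, because the practical needs precisely the strong response she has just measured.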